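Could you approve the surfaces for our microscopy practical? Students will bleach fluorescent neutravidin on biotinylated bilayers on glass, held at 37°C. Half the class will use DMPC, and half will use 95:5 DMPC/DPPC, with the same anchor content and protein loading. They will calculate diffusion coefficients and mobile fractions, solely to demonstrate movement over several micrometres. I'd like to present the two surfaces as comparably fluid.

That description is fine. Trouble arises with more DPPC: at 70:30, neutravidin still recovers fully but diffuses more slowly than on a fully fluid bilayer, so complete recovery can conceal a difference. Both of your surfaces lie within 80–100% DMPC, where diffusion and mobile fraction barely change at 37°C. Your students are also asking only about long-range movement, so they have no need for nanoscale imaging. Keep both recipes, have the class analyse the curves in the ordinary way, and present the surfaces as comparably fluid.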